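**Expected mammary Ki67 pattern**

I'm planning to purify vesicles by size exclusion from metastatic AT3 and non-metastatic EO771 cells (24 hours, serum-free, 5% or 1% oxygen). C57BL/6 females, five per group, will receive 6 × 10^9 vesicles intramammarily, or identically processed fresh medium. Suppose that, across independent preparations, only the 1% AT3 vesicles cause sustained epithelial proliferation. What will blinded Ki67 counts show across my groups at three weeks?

Sustained proliferation should give a higher percentage of Ki67-positive epithelial cells only in glands receiving 1% oxygen AT3 vesicles. With one cell line of each type, that activity could be a peculiarity of AT3 unrelated to metastatic ability. This would matter for a claim about metastatic cells in general, but your prediction concerns these two lines, and the counts will be the same whatever makes them differ.

At three weeks, therefore, expect elevated Ki67 in the 1% AT3 group across preparations. The 5% AT3 group and both EO771 groups should remain close to the processed-medium control, with ordinary variation between mice.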